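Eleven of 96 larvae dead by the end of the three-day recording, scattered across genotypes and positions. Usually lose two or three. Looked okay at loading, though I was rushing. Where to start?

My best bet is handling injury, given the rushed loading and scattered deaths. Larvae that have been scraped or squeezed can look fine and die a day later. Eleven against your usual two or three is unlikely to be chance.

Start with the activity traces and find when each dead larva stopped moving. Then check any siblings left in the dish.

- Weak activity from the start, or deaths within the first day or so, with healthy siblings, points to handling. Use a smooth, wide-bore pipette with an opening of about 2 mm, fill the wells first and let larvae swim out under the surface.
- Deaths among the siblings too suggest a weak clutch or a dirty dish. Rushing also makes poor larvae easier to miss. Rear about 50 per dish, remove debris daily and load only those with inflated swim bladders and a good touch response.
- Normal activity followed by later deaths suggests fouled or incorrect medium, especially if wells were cloudy. Rinse larvae in fresh E3 before loading, use a new plate and avoid carrying over chorions or debris.
- Late deaths in wells with little liquid suggest underfilling. Evaporation alone would favor the edges, but hurried filling can be patchy. Use a multichannel, about 650 µl for square wells. At 4 to 7 dpf, larvae tolerate sealing with optical qPCR film, which stops evaporation; exclude wells with bubbles, as they can disrupt tracking. If you need access to the wells, leave them open and top up daily.

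Glance at the temperature log as well, though overheating should have affected the whole plate's activity.

Next time, load without hurrying, inspect under the scope an hour later and replace any doubtful larvae before sealing. Keep 20 or 30 siblings in a dish as a comparison. If losses stay high only in the plate, remake the medium and change the plate batch; if both groups suffer, try different parents.

This run is probably usable if the surviving controls show normal day and night activity. Exclude the dead larvae from the entire recording, along with any clearly failing survivors, because their decline will score as sleep.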